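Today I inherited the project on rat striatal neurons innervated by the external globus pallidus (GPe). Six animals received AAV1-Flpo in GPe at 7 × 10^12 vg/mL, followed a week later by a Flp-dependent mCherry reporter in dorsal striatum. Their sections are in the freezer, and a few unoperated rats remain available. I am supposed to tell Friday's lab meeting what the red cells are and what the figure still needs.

First I must compare the red cells' matrix-striosome distribution with those of GPe terminals and a retrograde tracer. AAV1 can travel backward, and striatum projects massively to GPe, but projection size would mislead me: this preparation appears to label chiefly recipients. Since other labs report mixed outcomes, I'll verify that here.

GPe boutons favor matrix roughly fivefold, whereas GPe-projecting somata are evenly distributed. Some spare rats will get 5% FluoroGold at our GPe site, at least four days before perfusion. Others will get an axonal label, and I'll confirm VGAT rather than VGluT1 or VGluT2 in their boutons, since motor cortical and thalamic axons also prefer matrix.

I'll outline striosomes with mu-opioid receptor staining, pair each with equal adjacent matrix inside the reporter field, and compute matrix/(matrix + striosome) per rat. If mCherry sits with FluoroGold, presumably near half, I'll suspect retrograde labeling. If it leans strongly toward matrix, I'll write "putative GPe recipients," once a constitutive reporter in the same capsid proves able to label striosomes. Claiming input to any single cell would take optogenetic recording.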